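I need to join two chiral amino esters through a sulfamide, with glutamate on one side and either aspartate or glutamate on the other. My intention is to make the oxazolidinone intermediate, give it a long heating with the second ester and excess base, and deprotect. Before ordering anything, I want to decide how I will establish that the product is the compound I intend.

I can't assume configuration survives, because this route can give diastereomer mixtures with these pairs. Hot base might be responsible, but so might my starting materials or another step. Mass won't tell the isomers apart, so I'll make a reference from one partner's opposite enantiomer and spike crude and purified samples before calling any extra NMR signal an impurity. If a resolving method shows one diastereomer, I'll keep the route. If enantiopure esters give two, I'll try the entire sulfamoyl chloride procedure, with base-free activation, short mild coupling and room-temperature hydrolysis, then measure again.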